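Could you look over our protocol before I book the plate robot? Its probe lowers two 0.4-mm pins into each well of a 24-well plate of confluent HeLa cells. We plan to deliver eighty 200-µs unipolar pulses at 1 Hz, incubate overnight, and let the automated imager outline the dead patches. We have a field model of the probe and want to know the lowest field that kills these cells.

Change the probe and the schedule first. Lethal trains of pulses around 100 µs or longer can coat a thin cathode with insulating bubbles, shifting the field unpredictably at both pins. Overnight, dead cells detach and survivors move in, which can shrink the patch and inflate your threshold.

Start with a 1.2-mm cathode and a 0.5-mm anode, with centers 2.2 mm apart. Remodel the probe, well, and liquid depth at 1 V, reading the field 5 µm above the bottom. Pulse in medium with 25 mM HEPES, aiming for a border 0.3–1 mm from the anode. Have the robot add propidium and image at 2–4 hours.

Measure the radius r from the anode center, perpendicular to the line between the pins. Multiply the modeled field per volt at r by your voltage. A second voltage should give the same threshold. Check heating with a thermochromic sheet.

Results differ among labs, and the bubble remedy has only qualitative support. Watch your strongest train for gas, and stain spare wells at intervals through 24 hours to find the largest lesion after resealing.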